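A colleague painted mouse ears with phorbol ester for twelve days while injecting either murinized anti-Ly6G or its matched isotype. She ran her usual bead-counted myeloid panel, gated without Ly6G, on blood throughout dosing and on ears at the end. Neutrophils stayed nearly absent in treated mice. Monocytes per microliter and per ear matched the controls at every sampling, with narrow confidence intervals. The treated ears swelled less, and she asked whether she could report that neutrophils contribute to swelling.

The usual approach is to confirm that neutrophils are gone and credit them with the difference, which can mislead if another population has expanded. Murinized anti-Ly6G can clear neutrophils while raising monocytes in blood and inflamed skin. Those extra cells could conceal an effect or produce one. When they appear, interpretation has to wait for a repeat with a regimen shown to leave monocytes unchanged, for which the less efficient rat 1A8 is a candidate.

Her monocytes, however, matched the controls in both compartments. These were absolute counts, so the loss of neutrophils did not distort them as it would percentages. They covered the dosing period, and the intervals were narrow enough to exclude a material change. Her neutrophil result is also sound, because her gates did not depend on the marker that the injected antibody masks.

The ordinary reading therefore stands, and she has no need of a second regimen on this account. She should compare swelling between the groups as planned, include the cell counts, and report that the data support a neutrophil contribution.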